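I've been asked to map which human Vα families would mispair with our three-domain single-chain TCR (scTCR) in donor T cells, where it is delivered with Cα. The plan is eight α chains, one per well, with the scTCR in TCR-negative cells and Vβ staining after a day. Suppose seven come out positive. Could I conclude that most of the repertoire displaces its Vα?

Each well would be a contest with one entrant. Even a feeble binder succeeds when nothing opposes it, so different binders look alike. My α chains would have no β drawing them away and no Cα to beat. Nearly any lone α rescues these constructs, so seven positives would make the repertoire look far more troublesome than I could justify. Nor would surface Vβ show displacement, since borrowing a constant domain is enough.

I'll repeat the panel with a nonparental β from another Vβ family and see whose Vβ signal survives. With Cα added too, I'll use multimer to see how much intended binding remains.

For displacement itself, I need a CDR3α point mutant that, with Cα, is expressed but multimer-negative. Binding restored by parental α would demonstrate replacement, though only for that α. I'll count against the construct only what persists with the competitors present.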